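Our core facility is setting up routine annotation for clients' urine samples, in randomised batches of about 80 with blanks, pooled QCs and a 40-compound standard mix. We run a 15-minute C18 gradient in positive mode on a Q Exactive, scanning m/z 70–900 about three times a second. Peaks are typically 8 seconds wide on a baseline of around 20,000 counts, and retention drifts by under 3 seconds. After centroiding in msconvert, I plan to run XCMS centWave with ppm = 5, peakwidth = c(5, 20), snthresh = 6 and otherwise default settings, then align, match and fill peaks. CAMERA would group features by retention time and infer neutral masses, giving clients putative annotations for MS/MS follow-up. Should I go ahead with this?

Your peak detection settings suit the data. An 8-second peak gets about 24 scans and sits comfortably within your width range, and 5 ppm is reasonable for a Q Exactive, although weak traces may occasionally break up. The default intensity prefilter is far below your baseline and will admit background, but the signal-to-noise threshold, blanks and pooled QCs give you ways to reject it. I would expect that mainly to cost computing time.

Matching across samples is more vulnerable. If you also leave density grouping at its defaults, it uses a 30-second bandwidth and 0.25 m/z bins. Urine is rich in isomers and near-isobars, so compounds that your instrument separated cleanly could be merged into one feature. Peak filling would then make the table look reassuringly complete.

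The larger risk for clients is that CAMERA's neutral masses are only meaningful if the grouped ions come from one molecule, and shared retention time does not establish that. With thousands of features in 15 minutes, many unrelated compounds will coelute, especially near the solvent front. Chance mass differences can then pass for adducts or neutral losses, giving plausible but wrong masses and wasted MS/MS time. Your stable retention does not prevent this, and a clean 40-compound mix is probably too sparse to reveal it. I am fairly confident it will happen, though I cannot say how often. Ions from one molecule should share a peak shape and rise and fall together across samples, and your batches are well suited to testing both.

Go ahead with centWave as written, but set the matching bandwidth to about 3 seconds with bins of about 0.01 m/z. In CAMERA, run groupCorr between groupFWHM and findAdducts, with both peak-shape and across-sample correlation enabled at a starting threshold of 0.75, so that neutral masses are inferred only within the refined groups.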